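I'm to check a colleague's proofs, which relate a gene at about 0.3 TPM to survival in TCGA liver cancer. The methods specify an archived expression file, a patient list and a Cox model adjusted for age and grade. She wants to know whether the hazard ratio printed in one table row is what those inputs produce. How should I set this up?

The low abundance catches my eye, because this number rests on a single way of processing a faint signal. Such estimates can shift under another method by more than their intervals suggest. With weak genes, STAR and RSEM can order the same patients very differently, probably through their handling of scarce reads, and the survival conclusion can change too.

That may well be true of this gene. But I'm being asked whether specified inputs give a printed output. A second quantification could agree perfectly or disagree wildly without telling me whether that row was calculated and copied correctly.

So one source will do. I'll load the archived file, select the listed patients, apply her stated scaling and fit her model. Then I'll compare the hazard ratio and interval with the proofs, to the printed decimal place.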